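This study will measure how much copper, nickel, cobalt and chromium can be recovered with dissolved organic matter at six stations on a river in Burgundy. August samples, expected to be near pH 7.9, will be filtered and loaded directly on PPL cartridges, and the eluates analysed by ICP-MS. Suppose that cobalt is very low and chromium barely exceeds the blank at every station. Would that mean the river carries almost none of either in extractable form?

Extract at pH 2 before drawing that conclusion. In temperate river water, acid loading recovers about four times as much cobalt and tens of times as much chromium as loading near pH 8, along with twice the copper and nickel. Low values from untreated water would describe only what PPL retains at ambient pH.

We will therefore filter at 0.7 µm, adjust to pH 2 with trace-metal-grade HCl, pass 500 mL through 200 mg of PPL and elute with about 1 mL of methanol. Water from one representative station will be extracted in replicate at both pH values. Each treatment will have its own procedural blanks, since the chromium background can be substantial.

For each element, the extractable concentration will be the amount in the eluate, less the matching blank, divided by the volume loaded. An increase with acid will show that the low readings depended on loading conditions. It will not establish that native complexes survived, as acid might itself make metal extractable.

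The primary outcome at all six stations will be metal extractable by PPL at pH 2.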